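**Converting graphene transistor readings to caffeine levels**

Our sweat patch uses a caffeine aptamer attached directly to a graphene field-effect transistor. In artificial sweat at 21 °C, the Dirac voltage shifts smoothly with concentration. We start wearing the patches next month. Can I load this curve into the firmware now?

**Best answer**

Calibrate at skin temperature first. Caffeine is neutral, so your signal mainly reflects charged DNA rearranging as it binds. Warming changes the unbound shape, which can cancel or flip the shift while binding continues. Zeroing on the wrist cannot repair that.

Repeat the titration in artificial sweat at 25, 30, 33, 35 and 37 °C, preserving the sign. Load the curves matching wear temperatures, and choose another aptamer if the response crosses zero within that range. Reversal is known from a different transistor type, so these runs will show whether yours does it.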